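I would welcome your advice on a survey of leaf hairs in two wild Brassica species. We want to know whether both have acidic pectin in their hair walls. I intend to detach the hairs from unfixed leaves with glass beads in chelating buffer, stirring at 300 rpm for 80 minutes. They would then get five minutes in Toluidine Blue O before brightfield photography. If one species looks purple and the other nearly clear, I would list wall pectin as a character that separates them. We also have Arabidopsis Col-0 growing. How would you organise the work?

Choose the staining time before you score that character. In Arabidopsis Col-0, five minutes in this dye leaves most gently stirred hairs pale even though they contain pectin, and an hour turns them pink-purple. Most vortexed Col-0 hairs colour within the five minutes. Should either Brassica behave like stirred Col-0, a difference in staining speed could pass for the presence or absence of pectin.

1. Release both species in the same way, and divide one preparation of each into two halves.
2. Combine 20 µL of each half with 20 µL of dye. Start with the customary 0.02% (w/v) aqueous solution at room temperature, and keep the mixtures dark.
3. Examine one half after 5 minutes and its partner after 60. Classify about 50 hairs in each, pale ones included, and work out the pink-purple share.
4. Stay with five minutes only if that share is high and similar at both times in both species. If either species needs 60 minutes to reach a high share, use 60 throughout the survey.
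5. If a species is largely pale at both times, try 120 minutes and put a fresh portion in Ruthenium Red, which also stains pectin. Confirm that both dyes work on Col-0 hairs vortexed three times for 30 seconds. Only pink-purple or red in the hair itself counts, so ignore any clumps stuck to it.
6. If those controls colour and the Brassica hairs take neither dye, get a chemical pectin measurement before recording an absence.

The scientist asks, "Couldn't I just leave everything for an hour and be sure it will work?"

The expert replies, "No. An hour works for stirred Col-0, but I can't promise that your species have the delay, or that an hour would overcome it. It is the first remedy to try if the short stain is pale. Run the paired times on both species, and let those counts set the survey protocol."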